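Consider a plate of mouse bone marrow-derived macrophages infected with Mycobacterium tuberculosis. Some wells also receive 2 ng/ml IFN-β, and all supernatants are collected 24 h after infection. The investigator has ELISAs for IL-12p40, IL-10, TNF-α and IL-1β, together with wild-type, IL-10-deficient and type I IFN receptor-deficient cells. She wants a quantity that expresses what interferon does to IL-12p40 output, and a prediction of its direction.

Start with what a well records. Its concentration reflects a day of secretion by cells whose response depends on what they experienced before sensing bacteria. Write it as C(t), where t is the number of hours by which IFN-β preceded infection.

1. Remove the baseline. Preparations differ in overall output, so divide by U(t), the concentration in identically handled infected wells without IFN-β. This gives R(t) = C(t)/U(t).

2. Predict the direction. Near infection, IFN-β suppresses p40 largely through IL-10, and simultaneous addition should remove roughly two thirds. If that were the only influence, R would always be below one. Yet leads of 8–12 h raise p40, and TNF-α more weakly, while still raising IL-10. No single ratio can therefore describe the treatment.

3. Isolate t. Add IFN-β at leads of 12, 8, 4, 2 and 0 h, then infect together and harvest together. Apply one washout rule, or earlier exposure becomes confounded with continued exposure.

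4. Estimate the curve. Average log R at each lead across independent experiments, with confidence intervals. A change of sign brackets the crossover. Require R(0) below one in the same experiment before calling an increase a reversal.

5. Calculate the other cytokines' ratios. IL-10 should stay above one. IL-1β suppression should fade by a 12 h lead without reversing.

6. Test IL-10 dependence. Deleting IL-10 raises U, making absolute differences misleading. Compare R between genotypes at each lead.

7. Treat receptor deletion separately. It removes endogenous signaling throughout, so its effect cannot be derived by inverting R. Without added IFN-γ, expect less p40, TNF-α and IL-10, but more IL-1β.

The reversal rests on narrow evidence, and priming remains a proposed explanation. Remeasure the curve for other doses, stimuli or cells. A p40 ratio above one establishes neither bioactive IL-12p70 nor protection in animals.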